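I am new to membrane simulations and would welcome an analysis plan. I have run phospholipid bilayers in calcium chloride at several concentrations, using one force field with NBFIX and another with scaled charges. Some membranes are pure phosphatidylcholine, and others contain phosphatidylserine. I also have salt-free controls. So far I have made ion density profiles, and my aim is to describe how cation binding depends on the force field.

Your main figure should show directly coordinated ions per lipid against bulk concentration. Depth alone cannot distinguish coordinated calcium from hydrated calcium among the headgroups. On phosphatidylcholine, NBFIX can therefore bind far less while producing much the same profile.

Start with all phosphate and ester carbonyl oxygens, adding carboxylate oxygens wherever phosphatidylserine is present. Call an ion bound when its nearest selected oxygen, allowing for periodic boundaries, is within about 0.325 nm. Verify that distance against the first radial distribution minimum in each model. Average the number of distinct bound ions over frames, and divide by the lipids in both leaflets.

For the horizontal axis, multiply the ion-to-water ratio farthest from the membrane by 55.5 M. The nominal concentration misleads because binding drains the solution. Check also that ions keep exchanging.

For phosphatidylcholine, compare with an experimental isotherm, and with NMR changes in headgroup order parameters using your controls as the baseline. For phosphatidylserine, NBFIX may bind as much or more, so let your own counts and contact durations decide at matched bulk concentration.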